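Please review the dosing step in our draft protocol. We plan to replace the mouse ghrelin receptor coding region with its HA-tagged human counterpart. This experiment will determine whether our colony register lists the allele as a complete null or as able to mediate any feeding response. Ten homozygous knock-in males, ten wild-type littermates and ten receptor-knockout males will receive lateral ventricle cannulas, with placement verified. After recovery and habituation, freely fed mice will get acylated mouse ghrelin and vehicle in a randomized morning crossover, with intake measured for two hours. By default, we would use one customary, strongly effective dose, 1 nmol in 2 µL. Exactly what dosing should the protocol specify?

We need to distinguish no feeding response from any response, so the dose should give a weak receptor its best chance to act. A dose-response curve would measure potency, which the register does not need. What matters is whether 1 nmol could miss a functional allele.

Suppose the human sequence or the HA tag reduces sensitivity to mouse ghrelin. We are putting 1 nmol into roughly 40 µL of cerebrospinal fluid, giving a nominal 25 µM against a receptor that normally responds at low nanomolar concentrations. Even allowing a hundredfold loss through clearance and tissue penetration, we have a wide margin. Mouse and human ghrelin also differ at only two residues and share the acylated N-terminus that activates the receptor, so a large species penalty is implausible.

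What if the knock-in expresses poorly? We might then see a smaller maximal response, but once the available receptors are occupied, more ghrelin cannot make up for the missing ones. A higher dose is therefore unlikely to rescue a negative result. Could we instead be overshooting and suppressing feeding? This dose is already known to be strongly effective, and a weakened receptor gives us no reason to expect that to reverse.

We also have the ordinary failure modes covered. Verified placement and responding wild types establish delivery and peptide activity, while the knockouts reveal any receptor-independent feeding. Morning testing in fed, habituated mice keeps baseline intake low, and the crossover makes each mouse its own control. A very small response could still escape detection with ten animals, but adding doses would do little about that.

The risk of falsely calling a null through underdosing is small, so we keep the default. The protocol should specify 1 nmol acylated mouse ghrelin in 2 µL, given once into the lateral ventricle, against 2 µL vehicle in the randomized crossover.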